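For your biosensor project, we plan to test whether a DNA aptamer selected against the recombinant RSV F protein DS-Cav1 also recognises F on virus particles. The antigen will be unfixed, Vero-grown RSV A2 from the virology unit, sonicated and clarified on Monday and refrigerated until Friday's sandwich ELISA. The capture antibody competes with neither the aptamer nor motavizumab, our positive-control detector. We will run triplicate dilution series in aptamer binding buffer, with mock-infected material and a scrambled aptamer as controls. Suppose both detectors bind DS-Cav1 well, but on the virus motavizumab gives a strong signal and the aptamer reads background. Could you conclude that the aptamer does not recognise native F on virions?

Your reading requires the virus preparation to still contain the form of F that the aptamer was selected against. DS-Cav1 is held in the prefusion conformation by an engineered disulfide and cavity-filling substitutions. Wild-type A2 F has neither and converts irreversibly to the postfusion form. Virus preparations already contain a mixture of the two, and sonication followed by four days in the refrigerator could substantially reduce the prefusion fraction. How much would remain by Friday is hard to predict.

Motavizumab would not reveal that loss, because it binds antigenic site II, which is present in both conformations. Its strong signal would show that plenty of F was captured, even if nearly all of it were postfusion. A prefusion-specific aptamer could then give exactly your proposed result while binding perfectly well to fresh virions. The DS-Cav1 wells cannot resolve this, since that protein was designed to resist the change.

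Several other explanations are reasonably covered. The capture antibody does not compete with either detector, and good aptamer binding to DS-Cav1 in the same assay argues against faulty folding, buffer or detection chemistry. Mock material and the scrambled sequence address nonspecific signal, but cannot explain a negative. The aptamer might really recognise a tag, the foldon or an engineered surface, or its site might be inaccessible on the membrane. Those would be true failures to recognise virion F, but your design cannot distinguish them from loss of the prefusion epitope.

So no, you would run a real risk of discarding a useful aptamer. Use freshly harvested, gently clarified virus without sonication, and add a prefusion-specific detector such as D25 in parallel wells, chosen to be compatible with your capture antibody. If that detector gives a strong signal and the aptamer stays at background, despite working on DS-Cav1 at a comparable prefusion signal, you would have good evidence that it does not recognise native F under these conditions.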